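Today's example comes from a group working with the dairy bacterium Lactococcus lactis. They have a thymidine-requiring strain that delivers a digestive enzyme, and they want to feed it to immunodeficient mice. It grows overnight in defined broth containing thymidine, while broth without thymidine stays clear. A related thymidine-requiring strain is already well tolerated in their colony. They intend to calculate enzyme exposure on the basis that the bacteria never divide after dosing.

Notice that they have tested two concentrations, plenty and none. The gut probably offers something in between, because food, shed cells and other microbes all release nutrients. Their clear tube argues against revertants, but a cell can remain an auxotroph and still grow on traces. Related strains can also need very different amounts.

So here is what you do. Wash both strains twice to remove carried-over thymidine. Inoculate duplicate cultures at zero thymidine and across a twofold series, from well below one micromolar to full supplementation. Take viable counts, since a few doublings may leave broth clear, and run the experiment three times. For each strain, mark where growth begins and where it plateaus.

If the new strain starts at low micromolar levels, or far below the tolerated one, assume it can divide in the animal. Choose the more stringent strain if division is unacceptable. There is no validated safe cutoff, so pilot the real dose in the real host, follow the counts over time, and reculture recovered bacteria with and without thymidine.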